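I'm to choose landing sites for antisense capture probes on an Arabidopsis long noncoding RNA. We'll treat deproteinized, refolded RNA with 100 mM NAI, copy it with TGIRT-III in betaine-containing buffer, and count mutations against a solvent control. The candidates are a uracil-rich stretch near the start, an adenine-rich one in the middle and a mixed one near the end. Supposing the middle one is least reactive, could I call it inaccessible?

The obvious worry is shielding by a bound protein, but the proteins will have been removed.

What bothers me more is that I'd be ranking things of different makeup by an indirect signal. If a method reports one ingredient faintly, anything rich in that ingredient scores low, whatever its real state. My ingredients are the four bases, and each must be both modified and miscopied to register. If adenine registers poorly, I could discard a perfectly open site.

With NAI and TGIRT-III, adenine can in fact show the smallest rise in mutation rate, although it is among the strongest responders in other SHAPE protocols. The evidence is narrow and the cause unsettled, but a low score alone wouldn't show that the middle site is paired.

I'll keep positions with at least 1,000 reads in both libraries and subtract control rates from treated rates. Before normalizing, I'll compare the bases at accessible, unpaired positions in ribosomal RNA from the same preparation. Weak adenines there would point to the assay. Then I'll rank the three sites again with adenines excluded, and drop the middle one only if its other bases are quiet too.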